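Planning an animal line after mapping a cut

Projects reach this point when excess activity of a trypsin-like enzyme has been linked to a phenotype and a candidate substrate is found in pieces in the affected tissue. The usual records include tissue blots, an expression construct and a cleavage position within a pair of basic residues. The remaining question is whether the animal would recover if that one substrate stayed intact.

1. Mutate just the arginine directly preceding the cut, preferably to glutamine, which is uncharged and similarly bulky. Eliminating its basic neighbor as well can add little resistance while causing a loss of function that imitates the disease.

2. Use cell tests only to eliminate candidates. Badly defective alleles can show normal expression, localization and dimerization.

3. Blot tissues together, because culture can miss residual cutting. With r as cleaved over intact protein, calculate suppression as (r_disease − r_knockin) / (r_disease − r_healthy), using knock-ins on the disease background. Add substitutions only if considerable cleavage survives.

4. Assess survival, histology and a quantitative measure of function in otherwise normal homozygotes, wild types and both knockouts. Likeness to the substrate knockout invalidates a rescue test. Likeness to the protease knockout suggests a need for normal processing. Always do this, since the design is generalized from one protein.

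5. Read out rescue before the allele develops problems of its own, which would mask improvement.

6. If disease persists, check substrate abundance and delete the protease too. Recovery without less substrate cleavage points to a different protease action.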